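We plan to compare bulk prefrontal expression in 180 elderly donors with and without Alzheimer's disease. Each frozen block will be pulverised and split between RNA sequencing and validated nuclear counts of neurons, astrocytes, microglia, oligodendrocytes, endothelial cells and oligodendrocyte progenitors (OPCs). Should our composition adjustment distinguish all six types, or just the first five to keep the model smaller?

When every available cell type goes into a model, I ask where the numbers come from. A score inferred from many indicators gets reported even when they share almost nothing. That happens with BRETIGEA's OPC markers in aged cortex, which correlate at about 0.1 and give unstable estimates, so that score is normally excluded.

But that failure requires abundance to be inferred from marker expression. Your fractions will come from counting nuclei in the same powder, so disagreement among transcripts cannot reach them, and 180 donors can easily support one more term.

Use all six counts alongside diagnosis, batch, RNA integrity, age and sex. If the fractions sum to one, treat one type as the reference and fit as usual.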